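An ordinary nucleosome protects about 150 base pairs of DNA from a nuclease, so people mapping nucleosomes keep fragments near that length. But fragile nucleosomes are cut internally even by light digestion. Their short fragments are thrown away, and occupied promoters look empty. A filter drawn around the typical case has erased one whole class, and every later analysis inherits the gap.

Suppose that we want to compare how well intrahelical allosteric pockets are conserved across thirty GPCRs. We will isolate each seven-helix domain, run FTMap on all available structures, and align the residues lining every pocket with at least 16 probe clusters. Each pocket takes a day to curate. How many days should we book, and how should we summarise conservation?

Both answers depend on which pockets get through. Our size window is the number 16, taken from soluble proteins, and our fragile nucleosomes are real pockets that attract few probes. The reason differs, and is less certain: probably the orthosteric and lipid sites take part of a limited supply. Expect to lose roughly 40% of real interior sites. We would leave their curation out of the schedule, and call pockets absent from receptors that have them.

Nucleosome mappers can analyse short fragments separately. We have no validated lower window to turn to, so we use rank.

Remember that potent GPCR modulators bind at hot spots of only 7 to 13 clusters. Drop the threshold, and list pockets that come in the top three of FTMap or FTSite in any structure of a receptor. Give the others a second ranking with adjacent hot spots summed, starting with centres within 5 Å in a shared cavity. Flag orthosteric and lipid sites, book a day for each remaining pocket, and report the conservation of these as candidates.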